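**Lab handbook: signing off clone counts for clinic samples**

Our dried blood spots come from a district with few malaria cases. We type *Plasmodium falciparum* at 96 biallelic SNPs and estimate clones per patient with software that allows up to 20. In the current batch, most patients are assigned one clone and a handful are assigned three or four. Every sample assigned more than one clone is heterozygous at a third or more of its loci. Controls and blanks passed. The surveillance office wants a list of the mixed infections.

1. Recall when a high count is doubtful. With a generous maxCOI at low transmission, THE REAL McCOIL's categorical method can assign many clones to a sample with few or no heterozygous calls, particularly one with many missing or minor-allele calls. That situation calls for a cap based on local genotyping.

2. Read the heterozygosity beside each count. In this batch, every sample assigned several clones shows both alleles at many loci. Blood-stage parasites are haploid, so one clone cannot produce that pattern, and the clean controls give no reason to suspect contamination. No homozygous sample has been pushed upward, so that artifact is absent.

3. Accept the existing fit. There is no need to lower the cap or remove the higher counts, because these patients have real mixtures, which occur even where malaria is uncommon.

4. Send the list as usual. Give each patient's estimate with its credible interval, since the exact count is less certain than the presence of a mixture, and record the settings so that the run can be repeated.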